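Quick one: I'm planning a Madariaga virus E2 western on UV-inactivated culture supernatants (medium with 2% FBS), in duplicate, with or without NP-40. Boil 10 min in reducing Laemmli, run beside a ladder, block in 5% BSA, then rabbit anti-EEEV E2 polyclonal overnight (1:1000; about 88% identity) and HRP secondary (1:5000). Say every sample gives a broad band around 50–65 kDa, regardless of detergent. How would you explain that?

The blot reports wherever HRP-labelled antibody sticks. E2 should run near 50 kDa, and 88% identity makes recognition plausible. However, 2% FBS contributes roughly 0.5 mg/mL albumin, or several micrograms per lane, probably far more than the E2 in unconcentrated supernatant. Albumin runs near 66 kDa and spreads downward when heavily loaded, while bovine IgG heavy chain runs at 50–55 kDa.

At that abundance, weak binding by either antibody could produce the whole band. Diluting the antibodies in BSA would absorb some albumin reactivity, but would not exclude binding to other serum proteins. Glycosylation or uncleaved E3–E2 precursor could broaden a true signal, although mature E2 should be fairly compact. NP-40 does not discriminate, since boiling in SDS solubilises everything anyway. With no E2 present, every lane could therefore look just as described.

The likeliest explanation is serum protein background, possibly covering real E2 at its lower edge, so the band cannot yet be assigned to the virus. The deciding controls are identically treated mock-infected supernatant, medium alone and a secondary-only blot. A band in these lanes demonstrates background, whereas a band near 50 kDa confined to infected samples supports E2. Removing serum proteins from the inactivated material should help resolve it.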